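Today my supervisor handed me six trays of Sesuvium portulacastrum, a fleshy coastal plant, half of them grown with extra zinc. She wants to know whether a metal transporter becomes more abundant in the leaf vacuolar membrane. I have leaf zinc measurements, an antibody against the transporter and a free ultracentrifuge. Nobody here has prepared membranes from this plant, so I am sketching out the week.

Ordinarily I would skim off whatever stays above 22% (w/w) sucrose and call it tonoplast, but that presumes a density I have never measured. It would lose most of the tonoplast from Salicornia bigelovii shoots, which sits at approximately 1.11–1.13 g/mL, or 26–31% sucrose. One species' estimate is thin evidence, and light cuts do suit some halophytes. Still, I could end up looking for a zinc response after discarding most of the transporter.

So my first night goes to continuous 20–45% gradients of control and treated microsomes in identical buffers, for 14 hours at 100,000 × g and 4°C. In the morning I will cut each into twelve equal fractions, take refractometer readings and blot for V-ATPase. I care most about where the bulk of that signal lies. Markers for plasma membrane, thylakoids, mitochondria and endoplasmic reticulum will tell me what accompanies it.

Only then will I pick a lighter and a heavier step that enclose both treatments' peaks. The material trapped between them goes on my transporter blots.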